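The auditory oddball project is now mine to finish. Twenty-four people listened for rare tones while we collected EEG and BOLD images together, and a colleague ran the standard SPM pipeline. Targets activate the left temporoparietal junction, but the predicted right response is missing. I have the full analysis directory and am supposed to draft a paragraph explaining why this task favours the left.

I can't explain a missing response until I know that SPM looked for it. The EEG leads could have darkened that patch. Falling below 80% of global intensity in a single volume excludes a voxel for that listener, and hence for the group. Averaging the existing contrasts wouldn't bring it back.

So my first job is to put all the masks, individual and group, on the anatomy and work out the percentage of each junction covered. Beside them I'll open the mean images and check where our cables ran.

Suppose I find discarded cortex with signal left. I'll divide the across-listener mean G by each listener's mean M, both from normalised, smoothed data, avoiding tiny denominators. I'll multiply their smoothed volumes by that map, rerun both levels and reopen the masks. Stubborn holes would call for a lower masking threshold plus an explicit brain mask.

This fix is only lightly tested, so I'll see whether activation tracks 1 − M / G. My paragraph must also wait for a comparison of temporal signal-to-noise and a direct test between equally covered sides.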